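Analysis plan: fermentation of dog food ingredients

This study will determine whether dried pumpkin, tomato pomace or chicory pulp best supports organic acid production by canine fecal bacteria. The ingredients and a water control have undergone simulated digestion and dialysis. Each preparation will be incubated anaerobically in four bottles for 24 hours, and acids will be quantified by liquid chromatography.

Measure every bottle's acids immediately after inoculation, and analyze changes from those values. Ingredients may retain acids through dialysis that the water control lacks, so a final excess can appear even when an acid has declined.

Baseline samples will be centrifuged promptly and their supernatants frozen. For each acid, the primary outcome will be the bottle's final minus initial concentration, less the mean change in controls. We will report this net effect with starting values and replicate uncertainty. Because carryover is sparsely documented, no ingredient's baseline will be assumed or borrowed.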